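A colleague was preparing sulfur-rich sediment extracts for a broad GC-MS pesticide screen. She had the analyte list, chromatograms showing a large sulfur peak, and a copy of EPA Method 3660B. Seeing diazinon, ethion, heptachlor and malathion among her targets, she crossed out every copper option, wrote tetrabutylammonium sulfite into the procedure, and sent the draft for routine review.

The draft rules out too much. Fine copper powder can destroy these pesticides, but properly prepared coarse granules should leave roughly 80–90%, and sulfite offers no overall gain in gentleness. She should activate 10–40 mesh granules in concentrated hydrochloric acid, then give them three washes apiece in ultrapure water, methanol and dichloromethane. Next, she should add half-teaspoons until new metal stays bright and refrigerate overnight. Because that expectation rests on clean solvent only, she should compare treated and untreated portions of a spiked extract before adopting it.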